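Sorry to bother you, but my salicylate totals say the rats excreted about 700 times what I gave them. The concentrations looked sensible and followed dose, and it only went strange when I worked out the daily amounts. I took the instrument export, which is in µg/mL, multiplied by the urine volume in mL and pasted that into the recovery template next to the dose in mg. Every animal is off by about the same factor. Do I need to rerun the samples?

No rerun is needed, as this is almost certainly a unit mismatch. Multiplying µg/mL by mL gives µg, and the template is comparing that with a dose in mg. Divide the amounts by 1,000 and your 700 times becomes 0.7, or about 70% recovery, which is plausible for total urinary salicylate.

Add a labeled µg to mg conversion column and check one animal by hand. While you're there, confirm that the dose is mg per rat rather than mg/kg, and that any dilution factor has been applied exactly once.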